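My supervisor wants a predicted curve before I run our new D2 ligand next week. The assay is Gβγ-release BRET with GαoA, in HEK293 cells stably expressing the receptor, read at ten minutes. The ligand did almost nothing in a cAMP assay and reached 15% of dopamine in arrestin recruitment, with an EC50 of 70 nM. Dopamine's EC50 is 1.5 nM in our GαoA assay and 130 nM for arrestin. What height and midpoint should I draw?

Most people would start from 15%, allow something for amplification and draw a plateau around half height. Draw it at 95 to 100% of dopamine instead. Dopamine is nearly a hundred times more potent in your GαoA assay, which indicates many spare receptors. With that reserve, slight activation can fill the sensor's range, even for a ligand that cAMP measurements missed.

Put the midpoint tentatively in the tens of nanomolar. Weak agonists gain less potency between assays than dopamine does, so do not apply its whole shift.

Dose up to about 10 µM and fit without fixing the top. Reports from different labs are mixed, and lower expression or earlier reading can bring partial responses back, so test the prediction by including aripiprazole. If it also reaches dopamine's level, take your efficacy ranking from Gαi1 or arrestin curves read at the same time.

A tall GαoA curve beside a short arrestin curve will not establish bias. That requires operational model fits showing that the ligand's log(τ/KA), minus dopamine's, differs significantly between the pathways.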